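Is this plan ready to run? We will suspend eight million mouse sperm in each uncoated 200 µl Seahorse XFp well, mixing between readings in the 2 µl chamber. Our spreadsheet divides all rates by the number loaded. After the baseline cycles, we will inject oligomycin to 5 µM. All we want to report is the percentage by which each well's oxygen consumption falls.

Your spreadsheet divides by cells that the sensor mostly cannot see. Only about 1% of suspended sperm occupy the chamber, so using the whole load makes per-sperm rates roughly 100 times too small. Anyone reporting absolute rates would need the number in 2 µl, taken from a post-run count.

That error can only mislead if the divisor survives into the answer. You are comparing each well with itself, so the same number divides the readings before and after injection, and it cancels. Your load is also suitable for unattached sperm, with mixing restoring oxygen between readings.

Run it as written, and report 100 × (baseline rate − rate after oligomycin) / baseline rate.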